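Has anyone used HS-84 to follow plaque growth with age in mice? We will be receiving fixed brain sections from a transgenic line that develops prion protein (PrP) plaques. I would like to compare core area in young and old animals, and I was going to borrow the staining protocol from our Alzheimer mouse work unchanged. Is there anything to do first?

Yes, make sure it reaches the result you want by labelling the actual cores. HS-84 isn't a universal amyloid stain. In fixed cerebellum from people with F198S Gerstmann–Sträussler–Scheinker disease, it and pFTAA give fluorescent rims around dark PrP cores. Yet both label neocortical plaques in people with A117V. Neither observation tells you what your mice will do.

Spare a few neighbouring sections at each age. Put HS-84 on one, thioflavin S on the next, and a mid-region PrP antibody on a third. Check that the antibody suits your transgene, since 3F4 doesn't recognise ordinary mouse PrP. An Alzheimer mouse section that you know stains with HS-84 makes a good positive control, and you'll want an unstained slide too.

Find centrally cut cores that both reference stains confirm, and score their HS-84 signal separately from any halo. If you can't confirm any, or the positive control is blank, try again with new sections or reagents. Otherwise, stay with HS-84 if the cores rise above background, and switch to thioflavin S if they don't.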